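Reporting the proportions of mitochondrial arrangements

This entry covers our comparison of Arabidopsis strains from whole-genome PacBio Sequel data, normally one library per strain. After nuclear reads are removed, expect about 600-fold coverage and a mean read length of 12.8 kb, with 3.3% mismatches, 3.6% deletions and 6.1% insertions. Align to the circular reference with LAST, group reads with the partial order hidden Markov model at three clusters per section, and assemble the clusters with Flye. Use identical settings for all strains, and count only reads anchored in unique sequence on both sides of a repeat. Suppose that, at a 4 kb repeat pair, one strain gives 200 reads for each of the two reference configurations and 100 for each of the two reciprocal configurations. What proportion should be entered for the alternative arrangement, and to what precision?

I have 200 reciprocal reads out of 600, so I want to know whether anything between plant and count favours one configuration. Extraction and size selection lose short fragments and some branched intermediates, but all four completed configurations contain the same repeat and should survive similarly. A standard library involves no PCR to switch templates, and ligation chimeras would rarely join precisely the right flanks.

During sequencing, one molecule can yield several subreads, so I would count each well once. Nuclear filtering could discard some real reads or retain some from the chromosome 2 insertion. Even 30 nuclear reads among the reference counts would move the result only from 33% to 35%.

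Next, requiring two anchors leaves many reads behind. With roughly 500 bases on each side, I need a 5 kb span, but that requirement applies equally to all four configurations. I would roughly expect 600 × (12.8 − 5)/12.8, or 370 spanning reads per repeat copy, reasonably close to the 300 observed. Anchors that long remain easy to place at 13% error.

Finally, could three clusters per section merge four configurations? That setting governs local grouping, while the two flanks identify each read's configuration directly. All four have been recovered here, with balanced reciprocal products, so I see no sign of a lost class. I would take the counts from these reads, since assembly collapses their abundance.

I would enter 33%, or 200/600. For 600 distinct molecules, the standard error is 1.9 percentage points, giving a 95% interval of about 30–37%, so decimals are unwarranted. This is the reciprocal fraction at that repeat in that library, and the interval describes counting uncertainty only.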